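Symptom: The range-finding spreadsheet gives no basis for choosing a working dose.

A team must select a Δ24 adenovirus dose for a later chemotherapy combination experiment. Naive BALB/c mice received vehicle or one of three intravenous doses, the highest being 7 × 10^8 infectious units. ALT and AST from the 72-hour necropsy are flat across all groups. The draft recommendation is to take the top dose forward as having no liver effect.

Serum enzymes reflect recent injury, and these viruses can injure the liver at two separate times. An early rise follows capsid-associated death of Kupffer cells, the liver's macrophages. Both enzymes and cell numbers can recover by 72 hours. A late rise, associated with hepatic viral gene expression, may be absent or severe. Flat necropsy values therefore fit either a harmless dose or one whose damage has passed, and chemotherapy could end up being given during that unseen damage.

Resolve this before fixing the dose.

1. Check the time course with your own vector and strain, sampling against vehicle at 6, 12, 24, 48 and 72 hours. Support for the 12-hour point is sparse, and late findings are inconsistent between laboratories.
2. Rerun the dose series in unexposed animals, with **every dose and vehicle sampled at both about 12 hours and 48–72 hours**. This is the essential correction. Previously dosed mice may give falsely reassuring values.
3. Express each dose as particles and as infectious units, since another lot could deliver more capsid at the same infectious dose.
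4. Define humane endpoints, inspect for prostration, lethargy and bluish extremities at 10–30 minutes, and track health and weight for 72 hours.
5. Measure ALT, AST and LDH. The first two indicate hepatocyte injury, while LDH suggests Kupffer cell death without being specific. Confirm that loss by 12-hour flow cytometry where practical.
6. Apply one-way ANOVA and Dunnett's test against vehicle within each time. Inspect the size of any increase, because small groups can miss real effects.
7. Advance a dose only if both windows and the clinical observations are acceptable.

If injury proves to be early only, restrict that conclusion to this vector, dose range and strain. Higher doses or toxic transgenes may add late injury, and the drug combination needs its own assessment.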